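A crisp band on an anti-HA immunoblot can represent just a minority of a tagged receptor. For unknown reasons, the antibody can recognise the immature protein and overlook its mature, sugar-bearing form, so the total reads low.

Similarly, a database search can return several genes from Yersinia enterocolitica while overlooking its ail gene, probably because the reference copy is too dissimilar. Even a control from a related species passes. Both tools succeed on one form while staying blind to another.

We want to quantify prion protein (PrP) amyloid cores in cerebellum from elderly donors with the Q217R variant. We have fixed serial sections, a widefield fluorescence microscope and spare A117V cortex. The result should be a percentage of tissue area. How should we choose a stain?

A single stain must supply this total, so any form that it cannot bind will go uncounted.

- The dye matches the antibody or search.
- A117V amyloid matches the immature receptor or related species, offering reassurance.
- Q217R amyloid matches the form at risk, whose burden could be understated.

Oligothiophenes are not universal PrP amyloid stains. Both pFTAA and HS-84 label A117V plaques, yet can skip F198S cerebellar cores and stain rims, probably amyloid-β (Aβ). Q217R therefore needs its own pilot. Compare the candidate dye with thioflavin S, mid-region PrP immunostaining and Aβ immunostaining on successive sections, using A117V only to check the run. Require it to reveal the thioflavin-positive, PrP-positive cores. Then calculate 100 × confirmed core area / sampled tissue area, excluding Aβ rims.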